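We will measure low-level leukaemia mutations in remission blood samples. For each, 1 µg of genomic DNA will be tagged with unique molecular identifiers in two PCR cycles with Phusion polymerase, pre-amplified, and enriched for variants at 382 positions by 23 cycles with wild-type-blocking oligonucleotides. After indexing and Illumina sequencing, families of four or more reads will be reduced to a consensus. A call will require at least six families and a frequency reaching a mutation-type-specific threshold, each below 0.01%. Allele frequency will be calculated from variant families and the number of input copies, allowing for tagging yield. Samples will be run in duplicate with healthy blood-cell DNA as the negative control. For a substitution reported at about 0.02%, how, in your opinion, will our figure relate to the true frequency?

Let's put the molecules on the board. One microgram is about 300,000 haploid genomes, so 0.02% means 60 mutant duplexes, or 120 strands. At an illustrative tagging yield of 20 to 50%, we get roughly 25 to 60 families, comfortably above six.

First, what else does Phusion do? It makes errors, and one introduced during tagging can occupy a whole family and survive consensus. But at roughly one error per million bases per copying, two cycles give a background of order 0.0001 to 0.0002%, about a hundredth of our signal. Sequencing errors would have to recur within each of several families, which is less likely still.

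Next we have extraction and heating, which can oxidise guanine and deaminate cytosine. Phusion tends to stall at uracil, limiting one route, although deaminated methylcytosine reads as thymine. Damage would have to approach one strand in 10,000 at a given position to seriously distort our figure. That is unlikely in well-handled blood DNA, and the mutation-specific thresholds and similarly processed healthy DNA address exactly this background.

Finally, the blockers enrich any mismatch, including a pre-amplification error within a wild-type family. That can lift the background above the tagging estimate, but it also happens in our negative control, where recurrent false families near 0.02% would be obvious. Uneven enrichment of real variants mostly changes reads per family. Since we count families and divide by yield-corrected input, suppressing wild type doesn't inflate the frequency, provided variant families are sequenced deeply enough to reach four reads.

So we expect a reported 0.02% to represent a real variant at close to that frequency, with no large systematic bias. Counting noise is roughly 15 to 20% per library, and the yield correction adds some uncertainty. Agreement within about twofold, and usually better, is a reasonable expectation when duplicates concur and the control is clean at that position.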